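A reporter with a long target insert can make a good gene-silencing RNA look weak. Such RNAs are scored by how much they dim a fluorescent gene joined to their target, but targets far from that gene tend to give less dimming, possibly because translation survives a distant cut.

Likewise, a low forest score on a merged land cover map can mean either few trees or disagreement among the source maps. Species in poorly mapped places then seem to shun forest. Both scores respond to something besides their advertised subject.

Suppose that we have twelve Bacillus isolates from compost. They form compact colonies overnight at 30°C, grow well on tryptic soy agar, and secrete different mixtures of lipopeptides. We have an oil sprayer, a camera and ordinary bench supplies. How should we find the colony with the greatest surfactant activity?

The obvious score, the halo revealed by an oil mist, requires unlike molecules to travel. Whatever travels well will gain credit for being active.

| Score | Intended subject | Other influence |
|---|---|---|
| Dimming | Silencing | Target position |
| Forest score | Tree cover | Map agreement |
| Halo width | Surfactant activity | Mobility |

An isolate whose lipopeptides stay put could therefore be wrongly discarded. Halos can misrank staphylococci, probably because poorly soluble peptides remain near the colony. In Bacillus this is a suspicion, which a second assay can test.

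Grow parallel plates and measure halos on one set. Vortex each unsprayed colony in 500 µL of sterile water for 10 seconds, place 20 µL on Parafilm, and measure the drop's diameter after one minute, alongside water and 1% SDS. Retest isolates whose two ranks disagree, report both values, and choose by the widest drop for activity recoverable from the colony.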